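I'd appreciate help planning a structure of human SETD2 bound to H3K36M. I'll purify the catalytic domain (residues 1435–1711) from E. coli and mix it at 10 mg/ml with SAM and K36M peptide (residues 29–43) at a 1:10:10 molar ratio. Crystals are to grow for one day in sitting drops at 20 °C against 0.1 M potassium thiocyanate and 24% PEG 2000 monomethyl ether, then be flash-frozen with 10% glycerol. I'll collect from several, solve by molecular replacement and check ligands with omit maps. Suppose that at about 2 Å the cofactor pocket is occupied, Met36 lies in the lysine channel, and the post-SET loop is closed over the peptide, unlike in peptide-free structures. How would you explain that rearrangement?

Let's imagine our explanation proved wrong despite clean omit maps. What could we have missed?

We might have modelled SAM where SAH was bound, through impurity or carryover from E. coli. But we supply roughly 3 mM SAM, Met36 cannot accept its methyl group, and one day allows limited decay. More importantly, the cofactor can already be present in peptide-free structures without this closure. One missing methyl is unlikely to reorganise the loop, though we should inspect its density before naming the ligand.

Crystal packing could also hold the loop shut, and several crystals of one form would all agree. We can inspect symmetry contacts, but a loop making specific contacts along a correctly seated peptide is much more naturally explained by binding.

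We would therefore explain this as peptide-coupled closure. Without peptide, the post-SET region is mobile or autoinhibitory, with Arg1670 able to occupy the lysine site. Binding displaces that arrangement, Met36 packs into the hydrophobic channel, and the loop folds over the tail, stabilising a substrate-like complex that cannot turn over. The structure does not distinguish induced fit from selection of a pre-existing conformation, or show that closure is unique to K36M, since normal H3 probably engages the same way.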